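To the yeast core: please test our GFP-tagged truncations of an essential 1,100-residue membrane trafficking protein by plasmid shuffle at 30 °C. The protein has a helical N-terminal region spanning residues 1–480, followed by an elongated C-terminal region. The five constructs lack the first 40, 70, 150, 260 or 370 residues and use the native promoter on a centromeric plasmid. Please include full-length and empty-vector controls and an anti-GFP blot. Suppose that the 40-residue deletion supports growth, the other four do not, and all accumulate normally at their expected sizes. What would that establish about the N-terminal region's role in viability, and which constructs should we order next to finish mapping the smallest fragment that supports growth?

The tempting reading is that an essential element begins between residues 41 and 70, leaving only that boundary to refine. Normal accumulation at the expected sizes argues against degradation or failed expression. Growth of the full-length fusion and the 40-residue deletion would show that the tag and plasmid are tolerable, while the empty vector checks the shuffle. None of those controls shows that the failing proteins are properly folded.

The four failures share more than the loss of residues 41–70. Each begins inside the helical region and retains a piece of it, with even the deepest deletion leaving 110 residues. A broken helical assembly can expose normally buried surfaces, mislocalize the protein or obstruct its remaining domain, all without reducing the band on a blot. These are therefore not four independent demonstrations that the region is needed. They could be one artifact repeated four times.

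An essential N-terminal function remains entirely plausible, but it and an interfering remnant predict the same results for this series. They diverge when the region is removed cleanly. Growth of residues 481–1100 would show that the whole region is dispensable under these conditions, whereas failure would strengthen the case for a requirement. Finer cuts between 40 and 70 cannot make that distinction. The other end is also unmapped, since every construct retains the entire C-terminal region.

The result would establish that residues 1–40 are dispensable at 30 °C, but not that the N-terminal region is essential. Interference from a partial domain is a real, unproven risk. Order 481–1100 next, together with C-terminal truncations ending near residues 1000, 850 and 700, each built from both start positions, 41 and 481. Keep the same vector, tag and controls.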